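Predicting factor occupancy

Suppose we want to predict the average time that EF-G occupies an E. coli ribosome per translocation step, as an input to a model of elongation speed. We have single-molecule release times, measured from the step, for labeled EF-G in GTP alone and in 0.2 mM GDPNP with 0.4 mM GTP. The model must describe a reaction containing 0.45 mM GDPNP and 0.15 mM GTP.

The length of an EF-G stall depends on the free nucleotide mixture. Raising the GDPNP:GTP ratio can make stalls several times longer as well as more frequent, probably because the bound factor escapes by exchanging analog for GTP.

The mean time from step to release is

mean = (1 − f) × τ_fast + f × τ_slow,

where f is the stalled fraction and the two τ values are the normal and stall lifetimes. The tempting shortcut is to increase f for the new mixture while retaining the old τ_slow. When stalls dominate the mean, this can underestimate occupancy severalfold and make predicted elongation too fast.

Instead, record dwells in the target mixture at the same illumination. Check that bleaching is much slower than release, and treat truncated events as censored. Fit two exponentials by maximum likelihood, leaving f and τ_slow free. Then, with plenty of stalls in both mixtures, fix normal release from the GTP-only data and compare shared with separate stall lifetimes. Unless sharing fits well, give the model the values measured at 0.45 mM GDPNP and 0.15 mM GTP.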